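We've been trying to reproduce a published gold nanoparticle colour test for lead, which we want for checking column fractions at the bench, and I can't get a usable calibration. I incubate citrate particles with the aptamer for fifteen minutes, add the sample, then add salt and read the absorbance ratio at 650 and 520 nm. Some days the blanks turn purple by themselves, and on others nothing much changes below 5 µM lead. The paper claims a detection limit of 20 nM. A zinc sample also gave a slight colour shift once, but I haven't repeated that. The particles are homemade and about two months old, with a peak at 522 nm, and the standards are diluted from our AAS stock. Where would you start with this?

Start with a salt titration, since unstable blanks and poor sensitivity both suggest a badly placed aggregation threshold. Try 10 to 150 mM NaCl with and without aptamer, then use the least aptamer that keeps blanks red at a salt level that just turns bare particles blue. Fix the mixing and read at exactly five minutes.

Next, check pH, because AAS stock contains acid that can aggregate particles and weaken binding. Buffer everything with about 5 mM HEPES at pH 7, and run acid-matched blanks. Try incubating lead with aptamer before adding gold.

If blanks still wander, make fresh particles, although 522 nm is reassuring. Then repeat zinc and lead with scrambled DNA to check specificity.

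I wouldn't count on 20 nM. For acidic or EDTA-containing fractions, use AAS.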